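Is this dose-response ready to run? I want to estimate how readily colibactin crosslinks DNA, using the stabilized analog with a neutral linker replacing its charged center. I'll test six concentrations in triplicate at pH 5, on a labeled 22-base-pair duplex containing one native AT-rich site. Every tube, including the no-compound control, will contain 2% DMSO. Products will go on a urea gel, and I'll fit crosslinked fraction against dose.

Best answer: People will ask about solvent effects, but you've held DMSO constant and included a blank.

The weak point is testing a modified binder solely on its parent's preferred target, when the modification removes a recognition group. That group may have been doing two things: making one site attractive and making rivals inaccessible. Its removal then hurts the first and helps the others, sometimes enough to exchange their places.

Colibactin's cationic center is probably attracted to AT-rich minor grooves and hindered by guanine amino groups. Your duplex offers just the kind of site that loses out. Expect faint bands, which would tempt you to call the compound feeble or degraded and to underestimate colibactin.

This analog can crosslink GC-centered DNA robustly while barely crosslinking the native site, with all its reactive groups present. The evidence covers one compound, and its cyclized forms or the acidic assay may contribute. Even so, I wouldn't run the plan yet.

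Add matched single-site duplexes with single and double GC substitutions, especially the one with both central pairs changed. Find the analog's best substrate and choose a subsaturating dose there. Run the same panel with producing bacteria and an isogenic nonproducer, matching pH if feasible. Compare the order of substrates within each agent, because their effective doses differ. Map the reacting bases by heat depurination and piperidine cleavage. If the orders or sites differ, report your curves as properties of the analog alone.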